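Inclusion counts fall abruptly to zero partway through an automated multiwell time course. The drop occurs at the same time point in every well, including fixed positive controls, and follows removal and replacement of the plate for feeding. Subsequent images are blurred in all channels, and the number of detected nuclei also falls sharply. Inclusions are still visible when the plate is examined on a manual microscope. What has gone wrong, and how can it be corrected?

Most likely the plate was reseated badly after feeding, putting the cells outside the focus range. Fixed controls cannot lose inclusions biologically, and blur explains why nuclear detection failed too.

Wipe any condensation or medium from the underside, seat the plate flat in the correct orientation, and reset the autofocus and offset. Check corner wells, a central well and the fixed controls before resuming. If blur persists, inspect the objective for liquid or lost immersion, then widen the focus search or take a short z-stack.

Treat the blurred time points as missing rather than zero, and leave the segmentation thresholds alone. Repeat the run if the gap covers essential kinetics. After future feeds, allow 10 to 15 minutes for temperature equilibration and check one control image.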